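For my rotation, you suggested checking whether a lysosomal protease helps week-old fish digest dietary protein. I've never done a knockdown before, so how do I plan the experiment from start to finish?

I'd use F0 CRISPR knockouts and measure digestion of a fluorescent protein in the gut, because injected morpholinos have largely faded by a week. Allow about six weeks.

1. Arrange training and confirm that your animal protocol covers feeding and gavage beyond 5 dpf.
2. Check that the protease is expressed in the lysosome-rich enterocytes of the posterior mid-intestine, which absorb and digest protein. Look for paralogues that could compensate.
3. Order three guides against separate exons at or before the catalytic residues, along with genotyping primers and non-targeting guides.
4. Pilot the assay on wild types while you wait. At 6 to 7 dpf, gavage a few nanolitres of DQ Red BSA, which brightens when cleaved, mixed with far-red dextran to report uptake. Start near 1 mg/ml each and image at 1, 3 and 6 hours to find a time before the signal plateaus. Include larvae treated with E-64d or bafilomycin to show that you can detect reduced digestion.
5. Inject about 1 nl of Cas9 and guide complex, at roughly 5 µM, into 100 one-cell embryos per group. Keep non-targeting and uninjected siblings as controls.
6. Sequence the targets in about eight embryos at 2 dpf, aiming for at least 80% editing.
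7. Run the assay on 15 to 20 normal-looking larvae per group from each of three clutches. Keep confocal settings fixed, score blind and calculate one DQ to dextran ratio per fish, accounting for clutch in the analysis.

Normal dextran with less DQ signal points to impaired digestion, whereas a drop in both suggests a problem with uptake or delivery. Confirm a hit with independent guides. If nothing changes, target the closest paralogue too, since lysosomal proteases overlap heavily.

You can also try knockdown without injections, because these enterocytes take up ordinary morpholino by pinocytosis. Soak larvae at 20 µM from 6 dpf, alongside siblings in control oligo, and assay that segment at 8 dpf. Knockdown is partial and proteases can be long-lived, so a negative result won't rule out a role. The method isn't widely tested, so measure the protein in that segment and confirm with a second oligo.

If a mutant line exists, use that instead. If gavage proves difficult, soaking larvae in the tracers is easier but more variable. Start practising injections with phenol red this week, as that is usually the slowest skill to learn.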